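You might think that human glial progenitors make poor dopamine neurons. Reprogram them in the medium and chemical cocktail used for fibroblasts, and few appear. Yet change the base medium and drop the cocktail, and they do far better, possibly because glia are already close relatives of neurons. What looked like the cells' limit belonged to a recipe that suits other cells.

Now let's turn to DNA repair.

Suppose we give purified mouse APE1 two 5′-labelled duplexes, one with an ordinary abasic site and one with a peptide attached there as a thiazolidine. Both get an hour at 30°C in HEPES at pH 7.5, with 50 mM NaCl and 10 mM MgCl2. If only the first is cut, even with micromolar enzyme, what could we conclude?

Notice that two different candidates face one recipe. Whichever is further from its best conditions will look less capable than it is. The ordinary site is our fibroblast, comfortable in this buffer, and the adduct may be our glial cell. By calling it resistant, we could discard a real activity.

The cells can't tell us which ingredient to change. For that we rely on human APE1, which barely cuts this adduct in our buffer, but cuts it at pH 6.8 with 0.1 mM MgCl2. About 20 nM enzyme saturates that slow reaction. Nobody knows why the buffer matters so much, and for the mouse protein it remains a suspicion.

So run both buffers, titrate the enzyme, and sample for at least 40 minutes beside enzyme-free controls. Then repeat with a 3′ label. Direct incision should give a fragment that still carries the peptide, and so runs behind the ordinary product.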